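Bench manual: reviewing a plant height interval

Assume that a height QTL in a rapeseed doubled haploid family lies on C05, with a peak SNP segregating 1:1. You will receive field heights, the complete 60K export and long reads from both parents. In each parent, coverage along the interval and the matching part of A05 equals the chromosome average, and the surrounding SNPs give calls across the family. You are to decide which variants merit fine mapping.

1. Read the coverage and calls together. A convincing peak SNP can mislead when one parent carries a second A segment in place of the C segment. Adjacent markers then fail in that parent and about half the lines, while coverage falls to nearly nothing on C and doubles on A. Here both regions have average coverage in both parents and the neighbours call, so standard allele comparison applies. Junction sequencing is unnecessary.

2. Apply the usual quality filters and define the QTL support interval. The peak SNP marks a neighbourhood and need not be causal itself.

3. Call variants between the parents throughout that interval. Use confidently placed reads, so that differences between A05 and C05 are not mistaken for alleles.

4. Rank the variants by likely consequence and gene function. Premature stops, splice changes and promoter alterations in growth genes are sensible starting points because they offer testable links to height.

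5. Design C05-specific markers for the leading variants, since recombinant lines can separate their effects, and start fine mapping with those.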